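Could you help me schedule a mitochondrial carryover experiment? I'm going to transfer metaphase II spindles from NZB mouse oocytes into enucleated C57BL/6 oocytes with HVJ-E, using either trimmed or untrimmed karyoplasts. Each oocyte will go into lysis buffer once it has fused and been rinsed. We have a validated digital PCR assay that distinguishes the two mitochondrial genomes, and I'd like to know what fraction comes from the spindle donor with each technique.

Go ahead with ordinary spindle transfer. Scheduling becomes an issue when reconstructed mouse oocytes are to be fertilized, since letting them recover before sperm injection can give fewer normal zygotes than injecting first, though not every lab finds this. Yours go straight into lysis buffer, so there is no fertilization rate to protect.

1. Collect oocytes from both strains 16–18 hours after hCG and culture them for 30–60 minutes. Share each collection between the two techniques.
2. Place them in 2.5 µM cytochalasin B for 5–10 minutes. Open each C57BL/6 zona with the laser and take out the spindle with a pipette of 15 µm inner diameter.
3. For the untrimmed group, take the NZB spindle in the same way.
4. For the trimmed group, take it with a 12 µm pipette. Pare off cytoplasm in a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B, without breaking the membrane. Expect roughly a fifth as much carryover.
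5. Straight away, dip half of the karyoplast in HVJ-E for 40–60 seconds. Slide it under the recipient's zona and hold it against the membrane for 3–5 minutes.
6. Once it has fused, rinse the oocyte well in mHTF and lyse it in its own tube.
7. Run the digital PCR with its usual controls. For each oocyte, percentage carryover is 100 × NZB copies / (NZB copies + C57BL/6 copies).

Treat each oocyte as one measurement, and report carryover for the trimmed and untrimmed groups by collection day.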